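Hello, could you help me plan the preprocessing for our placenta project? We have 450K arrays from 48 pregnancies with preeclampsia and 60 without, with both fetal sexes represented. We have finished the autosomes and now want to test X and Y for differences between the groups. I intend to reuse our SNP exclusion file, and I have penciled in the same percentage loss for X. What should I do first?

Start by finding out what that file contains. Attach the manifest's chromosome labels to its unique probe IDs and total each chromosome. The autosomal percentage won't transfer, because some lists skip X entirely. Chen 2013, for example, covers X and Y for cross-reactivity but neither for polymorphisms, so check each file separately.

If your X total is zero, variant-affected probes would stay in your comparison. Use an up-to-date annotation with verified X entries, and pencil in about 150–180 losses for variants above 1% frequency. Then report how many you actually removed.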